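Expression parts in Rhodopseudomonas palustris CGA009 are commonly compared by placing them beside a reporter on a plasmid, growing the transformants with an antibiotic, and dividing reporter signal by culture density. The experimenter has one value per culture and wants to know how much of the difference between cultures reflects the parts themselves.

Signal roughly equals carrier fraction × copies per carrier × output per copy. If plasmid-free cells persist, signal falls with unchanged parts. Selection should therefore stop wild type quickly and irreversibly, so time arrest and plate for survivors without drug.

The first two factors together scale with marker copies divided by chromosomal dxs copies. Measure that ratio by qPCR in your exact construct. Kanamycin matches gentamicin for pBBR1-mRFP, yet can give ratios below one with lacZ or RSF1010. Hence, default to gentamicin at 300 µg/mL, and verify each construct because evidence is limited.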